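How can a necessary ingredient spoil a preparation? In one iodine-driven coupling, chemists add a base to help join an amine to a reactive intermediate. If that base is tetramethylpiperidine, it attacks the intermediate too, leaving less for the intended amine and lowering the yield.

Likewise, a fungus must grow before it can show a pigment response to a distant bacterium. Yet dense growth barely colours, possibly because the bacterial signal is divided among too many cells. In each case, extra takers appear to drain a supply that hasn't grown.

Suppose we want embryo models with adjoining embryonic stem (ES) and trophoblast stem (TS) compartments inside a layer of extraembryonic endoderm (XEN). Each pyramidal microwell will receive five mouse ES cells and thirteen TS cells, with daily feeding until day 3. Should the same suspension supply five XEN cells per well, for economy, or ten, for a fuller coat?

Here the fixed supply is ES surface, and XEN, like the base, takes what another partner needs. A fuller coat could therefore cost us the ES–TS junction. Chemists can substitute a noncompeting base, but we need XEN, so we must keep it sparse, like the fungus.

Choose five. XEN adheres to ES more strongly than TS does, and ten cells can seal off the cluster without any change in adhesion. Five leave a gap for TS and spread over both later. Not every lab sees this, so verify it.

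1. Seed four or five XEN cells per well, with a small comparison at ten.
2. Stain all three lineages on day 1, accepting partial XEN coverage as normal.
3. On day 3, require direct ES–TS contact and XEN around both compartments.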